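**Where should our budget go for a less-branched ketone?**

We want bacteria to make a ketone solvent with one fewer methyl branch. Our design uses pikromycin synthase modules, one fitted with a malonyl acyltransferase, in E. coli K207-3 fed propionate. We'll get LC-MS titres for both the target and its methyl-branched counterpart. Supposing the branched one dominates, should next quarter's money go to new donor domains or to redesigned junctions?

**Best answer**

Most people would start by buying more donor domains, but those would all be tested with the same precursor supply. In propionate-fed K207-3, malonyl-CoA can be so limiting that a usable malonyl acyltransferase yields mostly methyl-branched product. In a shortened pikromycin synthase, relieving that shortage can swing the ratio more than a hundredfold. Whether your ketone design responds similarly needs a direct test.

Integrate the Rhizobium trifolii genes matC and matB under lacUV5 to provide malonate uptake and activation. Grow triplicates on 20 mM propionate, with and without 20 mM disodium malonate at neutral pH, and quantify both ketones.

If the target's titre and share both climb, keep the domain and the supplement. If you merely lose branched ketone, look at growth and methylmalonyl-CoA supply. If neither ketone moves, measure malonyl-CoA, and tune MatBC expression or malonate dose if it has not risen.

Fund the host modification first, and turn to domains or junctions if malonyl-CoA rises without improving your product.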